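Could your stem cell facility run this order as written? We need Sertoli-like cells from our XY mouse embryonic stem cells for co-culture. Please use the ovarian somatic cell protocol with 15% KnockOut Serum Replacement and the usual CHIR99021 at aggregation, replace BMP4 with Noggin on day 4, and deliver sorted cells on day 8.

We suggest a revision first. The order counters one signal for the unwanted fate, but leaves another, supplied earlier, unopposed. Removing an inducer does not necessarily end its effects, so the early steps can matter as much as the last medium.

Here CHIR99021 activates WNT, and may have a lasting feminizing effect, though this remains unproven. Blocking BMP is untested, and we could well deliver ovarian-like cells or few gonadal cells of any kind.

The established route inhibits WNT alone. We would keep CHIR99021 for Nr5a1 induction, omit Noggin, and feed on day 4 with 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9. Functional Sertoli-like cells form by about day 8 with that BMP4 present, despite what it does in embryos. Your 15% serum replacement works, but we would use 10%, which is reportedly better.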